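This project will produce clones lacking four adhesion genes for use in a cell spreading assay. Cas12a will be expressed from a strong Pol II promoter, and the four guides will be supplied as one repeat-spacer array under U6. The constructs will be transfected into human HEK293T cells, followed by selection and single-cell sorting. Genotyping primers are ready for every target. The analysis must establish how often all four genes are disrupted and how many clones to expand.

A hasty report would treat high editing at each site in the pool as the rate of complete knockout, although edits may lie in different cells or spare some alleles. The endpoint will therefore be measured clone by clone.

Guide architecture is a particular concern in stably transformed rice. There, compact arrays can edit poorly even from their own strong promoter, and near-complete biallelic editing calls for a dedicated Pol II cassette with hammerhead and HDV ribozymes around every crRNA. This project uses mammalian cells, where compact arrays work. The U6 array will be used as designed.

1. We will verify the constructs by sequencing, transfect the cells, and keep an untreated culture as the genotyping reference.
2. We will sequence all four targets in the selected pool. Results with guide arrays vary among laboratories, so this will confirm activity in our hands before sorting. If one site edits poorly, we will first try another spacer.
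3. We will grow at least 30 independent clones, since a handful would expose only outright failure.
4. We will classify every site by amplicon sequencing as wild type, partly edited, edited on all alleles, or mixed. HEK293T cells can carry more than two copies of a locus, so a complete call requires that no wild-type allele remain. Mixed cultures will be recloned.
5. We will calculate f as the number of clones fully edited at all four sites divided by the number genotyped.
6. We will screen at least ln(0.05)/ln(1-f) clones in any further round, giving a 95% chance of recovering one such clone. For example, an f of 0.25 would require 11. Several independent knockouts will require more.

Clones will enter the spreading assay once we have confirmed that their edits disrupt each coding sequence and that the four proteins are absent.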